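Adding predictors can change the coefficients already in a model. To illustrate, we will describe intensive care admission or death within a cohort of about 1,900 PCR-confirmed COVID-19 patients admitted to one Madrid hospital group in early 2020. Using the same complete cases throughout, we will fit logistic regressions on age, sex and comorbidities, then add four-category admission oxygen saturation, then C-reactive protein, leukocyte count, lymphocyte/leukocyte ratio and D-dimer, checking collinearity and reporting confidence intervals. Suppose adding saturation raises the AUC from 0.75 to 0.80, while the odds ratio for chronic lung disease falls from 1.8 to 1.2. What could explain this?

Think about what the lung disease coefficient compares in each model. Initially, it compares patients with and without lung disease who share the same age, sex and other comorbidities. Once you add saturation, they must also arrive in the same oxygenation category. Lung disease makes low saturation more likely, and low saturation strongly predicts intensive care or death, so saturation takes over information previously carried by the diagnosis. It also distinguishes sicker patients among those without lung disease, which helps explain the higher AUC.

Could the change be a mathematical artefact? Odds ratios can shift when you add a strong predictor even if it is unrelated to the others. However, that non-collapsibility moves them away from one, whereas your log odds ratio falls from about 0.59 to 0.18. Using identical patients throughout also excludes a changing sample as the cause.

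You might also wonder about fitting local quirks. With 1,900 patients and presumably a few hundred events, three extra parameters should add far less optimism than 0.05 of AUC. Local use of saturation in intensive care decisions could contribute to its strength, and performance elsewhere might differ, but you are describing this cohort, so that does not undermine your illustration.

The likeliest explanation is that admission saturation adds real prognostic information and accounts for much of the association between lung disease and poor outcome. This is consistent with mediation through hypoxaemia, although it cannot separate chronically low saturation from more severe acute illness. Present 1.8 as the association adjusted for demographics and other comorbidities, and 1.2 as what remains at a similar admission saturation, each with its confidence interval. The smaller figure does not mean that lung disease is unimportant or that the first estimate was wrong, because the two answer different questions.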